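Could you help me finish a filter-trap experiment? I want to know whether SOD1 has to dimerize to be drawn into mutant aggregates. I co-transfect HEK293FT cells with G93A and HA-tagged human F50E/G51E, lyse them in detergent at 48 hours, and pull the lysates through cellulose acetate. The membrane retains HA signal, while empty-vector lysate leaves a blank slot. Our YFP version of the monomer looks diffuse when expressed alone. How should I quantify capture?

The usual first move is to subtract the blank slot and call the remaining HA signal captured protein. That assumes the monomer would otherwise pass through. Although nearly native when purified, untagged F50E/G51E becomes roughly as detergent-insoluble as A4V after 48 hours of overexpression in these cells. Your diffuse YFP fusion cannot exclude this, because insoluble protein need not form visible inclusions. The evidence comes from pelleting, so check filter retention directly.

1. Express HA-tagged monomer, wild type and A4V separately, matching your experiment's expression level, timing and detergent.
2. Filter a dilution series of each lysate.
3. Centrifuge parallel aliquots, blot both fractions, and divide pellet signal by supernatant signal.
4. Use retention as your readout only if the monomer alone behaves much like wild type in both tests.

If its baseline is high, compare it with and without G93A at 24 and 48 hours. Avoid subtracting a fixed background, since co-expression can change both proteins' solubility. A difference shows influence, while capture still needs independent evidence of association.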